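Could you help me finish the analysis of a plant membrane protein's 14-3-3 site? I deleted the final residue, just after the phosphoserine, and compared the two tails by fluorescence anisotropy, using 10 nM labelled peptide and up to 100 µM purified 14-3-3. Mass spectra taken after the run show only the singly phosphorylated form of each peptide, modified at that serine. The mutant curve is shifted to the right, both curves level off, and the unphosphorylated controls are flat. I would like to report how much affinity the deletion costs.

Most people would fit both curves and divide the mutant Kd by the parent Kd, and that is right here. A weaker signal can mislead when it comes from cells, lysates or an incomplete kinase reaction, because deleting the neighbouring residue may also reduce phosphorylation. Your spectra show that both peptides carried the intended phosphate throughout, so the shift reflects affinity.

1. Fit each titration to signal = baseline + amplitude × P/(Kd + P), where P is the 14-3-3 concentration. Confirm that each Kd is well above your 10 nM peptide concentration, since the equation assumes excess protein.

2. Inspect the residuals, and repeat the titrations independently with extra points around each fitted Kd. Keep the isoform, buffer and temperature the same.

3. Calculate the ratio of mutant to parent Kd for each repeat, and report both constants and the ratio with their uncertainties. Name the isoform and method, since each affects the values.

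You need no kinase assay or correction for phosphorylated fraction to answer this question. The ratio is the affinity cost of the deletion.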